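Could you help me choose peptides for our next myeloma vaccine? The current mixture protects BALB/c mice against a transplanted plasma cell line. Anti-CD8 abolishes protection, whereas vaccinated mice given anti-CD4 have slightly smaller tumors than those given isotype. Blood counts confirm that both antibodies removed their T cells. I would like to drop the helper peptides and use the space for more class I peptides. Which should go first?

The smaller tumors under anti-CD4 stand out, because even a plasma cell tumor can express CD4. Direct antibody action could be hiding lost protection, and blood counts cannot exclude that. Evidence for this effect is thin, and regulatory T cell removal could also explain your result, so keep the helper peptides while you check.

First, stain your challenge stock with the depleting clone, using a viability dye, Fc block, an isotype control and splenocytes as a positive control. Also stain tumors from untreated mice, gating out host lymphocytes.

Next, compare anti-CD4 with isotype in unvaccinated mice. Slower growth shows an effect independent of your vaccine. If it persists in hosts lacking T cells, direct action is likelier.

If the tumor is positive, transfer negatively selected T cells from vaccinated or control donors into naive mice, with and without the CD4 fraction, then challenge without antibody. Validate that the complete transfer protects. Losing protection without CD4 cells argues for keeping the peptides. Until this is settled, record their role as undetermined.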